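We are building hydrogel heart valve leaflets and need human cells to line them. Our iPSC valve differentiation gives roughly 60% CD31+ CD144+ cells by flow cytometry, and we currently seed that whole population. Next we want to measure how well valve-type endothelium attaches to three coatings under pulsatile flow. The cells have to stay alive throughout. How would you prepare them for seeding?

Your present population probably includes vascular endothelium, so the winning coating could simply be the one that vascular cells prefer. Split it before seeding.

1. Obtain LEPR and CLDN5 antibodies that recognize the outside of the cell. Try the CLDN5 reagent on living vascular endothelium first, because many clones bind the cytoplasmic tail and would make everything appear negative.
2. Stain your culture with both, plus CD144 and a viability dye. Leave NPR3 out, as selecting for it would keep chamber endocardium and lose your valve cells.
3. Within live CD144+ singlets, draw the LEPR and CLDN5 boundaries from fluorescence-minus-one controls.
4. Seed the LEPR+ CLDN5− cells, which are the endocardial fraction. Put the vascular CLDN5+ cells on separate gels for comparison.
5. Run qPCR on an aliquot of each. Both should express CDH5, with ART4 higher in the endocardial fraction and A2M higher in the vascular one.

Start small, because the sort has only been demonstrated with a single line and protocol. It also retains chamber cells and yields fetal-like endothelium, so benchmark against primary valve cells before calling the lining valvular.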